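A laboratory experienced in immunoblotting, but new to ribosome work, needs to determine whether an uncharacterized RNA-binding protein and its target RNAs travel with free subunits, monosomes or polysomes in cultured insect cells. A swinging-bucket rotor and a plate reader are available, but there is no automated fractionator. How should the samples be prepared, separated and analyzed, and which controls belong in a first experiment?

Run 10–50% sucrose gradients, fractionate by hand, and analyze each fraction by immunoblotting and RT-qPCR.

Use about 30–50 million actively growing cells per gradient. Add 100 µg/mL cycloheximide for five minutes, then wash in cold PBS containing it. Lyse for ten minutes on ice in 500 µL of 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and cycloheximide, supplemented with 1% Triton X-100 and RNase and protease inhibitors. Clear at 12,000 × g for ten minutes and save 10% as input.

Prepare RNase-free gradients in the same buffer without detergent, layering 2.2 mL each of 50, 40, 30, 20 and 10% sucrose and refrigerating overnight. Load 5–10 A260 units, balance, and spin at 36,000 rpm for two hours at 4°C in an SW41 or equivalent.

Collect 200 µL fractions from the top and read A260 in a UV-transparent plate, subtracting a blank gradient. Pool by peak into about twelve samples. TCA-precipitate half of each for blotting. Add equal spike-in RNA to the other halves to correct for recovery, then extract with TRIzol LS. Analyze equal proportions of each pool, since equalizing protein or RNA distorts the distribution.

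Include these controls:

- Treat parallel lysate with 30 mM EDTA and use a magnesium-free gradient. Ribosome-associated signals should move upward, although EDTA also disrupts some other complexes.
- Blot for RpS6 and a large-subunit protein to identify the peaks.
- Measure actin mRNA as a translated control and blot GAPDH as a mostly soluble one.
- Digest another aliquot mildly with RNase A, omitting inhibitor. Ribosome-bound protein tends to follow 80S, whereas mRNA-tethered protein is usually released.

Confirm any polysome association with puromycin, omitting cycloheximide. If the protein stays on top, try 50 mM KCl or formaldehyde crosslinking of the cells, since labile complexes can separate during the spin. Mild fixation may be too little, so titrate toward 2% as lysis allows, checking that GAPDH stays on top. Sonicate to lyse fixed cells and reverse the crosslinks before analyzing fractions.

When checking RNA quality, remember that most insect 28S rRNA splits on heating and runs near 18S, which is easily mistaken for degradation.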